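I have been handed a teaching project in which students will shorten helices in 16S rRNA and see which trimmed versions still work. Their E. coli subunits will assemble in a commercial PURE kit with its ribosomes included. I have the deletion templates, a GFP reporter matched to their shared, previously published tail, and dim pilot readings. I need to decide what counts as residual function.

I should test the reporter against the kit's ribosomes alone first, dividing its output by a normal reporter's. Otherwise, dead deletions could look functional. Published orthogonal Shine–Dalgarno (SD) sequences behave inconsistently between labs, ranging from silent to about a tenth of normal expression. Should ours leak, I could use complements of the standard strong SD and the anti-SD, with added bS1. Background leak, roughly 2%, is possible, but I must verify it here. The trimmed subunits can read whatever else they like, as long as kit ribosomes ignore the reporter.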